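Misshapen fly gut stem cells might seem to prove that a knockdown defect persists when cell death is blocked. But the blocker, DIAP1, can itself enlarge cells, for unknown reasons, and bigger cells have more convoluted outlines.

Similarly, an enzyme may seem to favour heavily methylated pectin when that product merely has shorter chains. Short chains often go with faster cleavage, though the link is only a correlation. Both measurements track a second trait that differs between groups.

Exercise.

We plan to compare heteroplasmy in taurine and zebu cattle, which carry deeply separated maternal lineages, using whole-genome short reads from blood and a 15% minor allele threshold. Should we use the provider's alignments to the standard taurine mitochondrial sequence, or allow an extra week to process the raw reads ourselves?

Solution. These groups also differ in a second trait, and any trait that raises a score can pass for the property being measured. Distance from the reference corresponds to cell size or chain length. In donkeys, the more distant lineage gains false mixed sites despite high depth, strict mapping quality and a 15% threshold, so suspect that zebu will wrongly look more heteroplasmic.

Take the raw reads. Cells can be selected for matching size, but here you must change the reference. Map every animal separately to complete taurine and zebu mitochondrial sequences with identical settings. If the bias operates, each lineage should score higher on the other's reference. Count, filter and compare using each animal's own lineage reference.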